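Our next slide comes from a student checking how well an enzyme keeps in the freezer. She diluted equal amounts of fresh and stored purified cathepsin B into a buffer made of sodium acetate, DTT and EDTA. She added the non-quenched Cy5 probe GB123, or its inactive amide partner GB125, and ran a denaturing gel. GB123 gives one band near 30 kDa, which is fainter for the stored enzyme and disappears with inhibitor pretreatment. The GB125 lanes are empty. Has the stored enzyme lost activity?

You may remember that with cells grown in serum, both of these compounds light up albumin near 66 kDa. That labeling needs no warhead and persists through SDS, so an empty control lane would be unexpected there. But look at what went into her tubes. She used purified enzyme and three buffer ingredients, with no serum or carrier protein. There is no albumin to label, and her blank lanes are just what they should be. We can read this gel normally. Subtract local background and divide the stored band's intensity by the fresh one's. The fainter band indicates less active enzyme.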